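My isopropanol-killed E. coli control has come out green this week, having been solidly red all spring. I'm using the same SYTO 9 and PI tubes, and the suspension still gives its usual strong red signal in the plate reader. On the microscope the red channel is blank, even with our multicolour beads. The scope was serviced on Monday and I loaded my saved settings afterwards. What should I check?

Check the microscope's red light path first. Blank beads and a normal plate reader signal put the fault in the scope, and your killed cells look green because only their residual SYTO 9 signal is being detected.

Put the beads on, select the red channel manually and look through the eyepieces using lamp or LED illumination. Red beads point to the saved settings or detection path, while darkness points to illumination or filters. Then check these in order:

- Your saved settings may now select the wrong position if cubes were moved or the software was updated. Read the cube labels and build a fresh channel, using roughly 535 to 560 nm excitation and 600 to 650 nm emission.
- A cube may be missing or badly seated, or a slider left in the path. Reseat it and clear any obstruction.
- The excitation source may be disabled or disconnected. Check its shutter and power setting, including the 543 or 561 nm laser on a confocal.
- The red exposure or detector gain may have been reset, so raise it while viewing live.

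If the beads stay blank, send the engineer your bead images and request a return visit, using the plate reader meanwhile. Once red returns, recheck live and killed controls and save a new configuration. Repeat any imaging done since Monday, as it will overstate viability.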